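When you score intestinal twist in C. elegans embryos, it is usual to call a ring rotated once its left and right nuclei lie dorsal and ventral. But in unc-6, unc-40 and madd-2 mutants, you can see dorsal and ventral nuclei, just as in wild type, in rings whose membrane outlines show that rotation is defective. This mismatch is an unquantified observation.

The rotation defect is nearly fully penetrant. Scored by membranes, rings int2, int3 and int4 all complete rotation in about four in five wild-type embryos, and in almost no unc-6, unc-40 or madd-2 embryos. Nuclear scoring can suggest only minor defects in unc-6 and unc-40 mutants. The likely reason for the gap is that nuclei reach their expected positions without full ring rotation, although mounting, staging or scoring criteria could contribute.

Direction also matters. In roughly a third of these mutant embryos, int2 still rotates fully, and it usually turns counterclockwise as viewed from the front, instead of clockwise. Recording only whether a ring has turned misses this reversal.

Start by labelling membranes and scoring cell boundaries against the dorsal and ventral midlines in transverse confocal projections. Use uncompressed, stage-matched embryos at 393–441 minutes of development, allowing for muscle movements that begin at about 409 minutes. High-resolution projections with an mCherry membrane reporter need strong illumination, so plan on one such stack per embryo. The scoring is working if most wild-type controls show all three rings rotated, with the originally right cells roughly centred under the dorsal midline and the left cells over the ventral midline.

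For direction, start with lower-intensity time-lapse imaging, following left and right cells from before rotation, and record direction separately from extent. The tracking is working if you can follow each cell throughout and wild-type int2 consistently turns clockwise.

In wild-type int2, int3 and int4, dorsal and ventral nuclei do accompany rotation. The mismatch between nuclei and boundaries is known in the anterior rings of uncompressed unc-6, unc-40 and madd-2 mutants. Whether it extends to Notch pathway mutants, ablated or compressed embryos, posterior rings or other species isn't established, so check before relying on nuclei there too.

Collect stacks from about 20 experimental and 20 control embryos, using your intended mounting, at a stage when your rings have normally rotated. In the same stacks, score each ring blind, once by nuclei and separately by membranes. If the scores agree, including in rings that fail to rotate, nuclei suffice to detect rotation under those conditions, with direction checked separately. If rings with defective rotation often have dorsal and ventral nuclei, score by membranes.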